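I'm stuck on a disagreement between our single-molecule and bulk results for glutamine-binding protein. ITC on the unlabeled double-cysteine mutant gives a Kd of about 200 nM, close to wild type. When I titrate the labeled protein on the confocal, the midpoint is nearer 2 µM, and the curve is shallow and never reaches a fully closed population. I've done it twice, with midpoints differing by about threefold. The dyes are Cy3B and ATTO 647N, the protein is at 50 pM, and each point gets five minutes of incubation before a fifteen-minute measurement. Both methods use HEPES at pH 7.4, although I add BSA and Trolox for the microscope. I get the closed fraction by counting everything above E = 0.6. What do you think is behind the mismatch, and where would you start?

My best bet is that labeling has left you with a mixture of proteins, some binding weakly and some unable to close. Your ITC clears the mutations but not the dyes. ATTO 647N is hydrophobic and can stick to the protein, and random labeling gives two dye arrangements that may have different affinities. That would explain the weak, shallow and incomplete response, although the threefold variation suggests an additional problem with fitting or ligand preparation.

I'd start with the histograms you already have. If the open and closed peaks overlap, a cutoff at 0.6 will miscount both, and even fully closed protein will never score 100%. Select bursts with both dyes active, fit all concentrations with shared peak positions and widths, and let both ends of the binding curve float. If a single peak slides instead, fit its mean. Check the correction factors for each day too, since a small shift changes the count above a fixed cutoff.

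Next, measure zero, 200 nM, 2 µM and 1 mM glutamine, with and without BSA and Trolox, using passivated glass. Make the glutamine fresh, because it degrades in solution and an old stock would inflate the midpoint by a variable amount. If omitting the additives restores binding, add them back separately, suspecting BSA first because it can bind hydrophobic dyes. A distinct open population remaining at 1 mM points to inactive protein. Ligand depletion is negligible at 50 pM, and five minutes should be ample for equilibration.

If binding is still weak, relabel with a more hydrophilic pair, such as Alexa Fluor 555 and 647, and finish with gel filtration. High dye anisotropy in the current sample, above roughly 0.2, would support sticking. Take some protein through the same procedure without dye and repeat the ITC in microscope buffer to separate handling damage from dye effects. If that control binds normally and the new pair also fails, move the cysteines farther from the cleft and hinge.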